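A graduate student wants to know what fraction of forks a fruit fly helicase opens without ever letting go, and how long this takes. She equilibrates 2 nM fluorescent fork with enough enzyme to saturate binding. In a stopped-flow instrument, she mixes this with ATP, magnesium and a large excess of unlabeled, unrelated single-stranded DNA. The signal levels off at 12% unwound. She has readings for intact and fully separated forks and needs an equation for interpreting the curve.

The equation follows from counting how many attempts each fork receives.

1. Convert signal S to fraction unwound. Each fork is read as either paired or separated, so F(t) = [S(t) − S_intact]/[S_separated − S_intact].

2. Consider what happens when enzyme can rebind. Failed attempts are followed by new ones, and the plateau reflects the condition of the whole enzyme pool. In that regime, loading enzyme onto DNA first can roughly halve the yield relative to incubating it with ATP first. The evidence comes from one helicase, so one would run both orders at matched concentrations and times before interpreting a low plateau.

3. Notice what arrives with her ATP. The excess single-stranded DNA captures free enzyme and any that falls off, leaving only preloaded molecules to act. This is a single-turnover experiment, and her question requires preloading. Incubating with ATP and then adding DNA would remove the very complexes she wants to measure. Her customary order is right.

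4. Derive the amplitude. If a fraction b of forks starts with enzyme bound, and a bound fork opens with probability p before the enzyme leaves, the plateau is A = b × p. At saturation, b is near one, so p is about 0.12. This includes failures to start as well as failures to finish.

5. Derive the time course. If complexes finish with rate constant ku and dissociate with rate constant kd, then F(t) = A[1 − exp(−kt)], where k = ku + kd. The mean time for successful events is 1/k. A visible lag calls for a model with sequential steps.

6. Verify the trap by letting enzyme meet it before the fork, which should abolish unwinding. An ATPase-dead mutant should also give a flat trace.

She can then report 12% as the single-turnover yield of preformed complexes on this fork.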